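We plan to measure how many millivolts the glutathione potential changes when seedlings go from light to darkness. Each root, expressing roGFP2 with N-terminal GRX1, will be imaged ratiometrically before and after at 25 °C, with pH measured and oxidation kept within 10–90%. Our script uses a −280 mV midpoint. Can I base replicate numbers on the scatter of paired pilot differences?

Uneven expression is the usual worry, but your ratio measurement divides out sensor abundance.

More interesting is a constant taken from one molecule and applied to its modified relative, which can bias every value alike. Attaching GRX1 does appear to lower roGFP2's midpoint to about −290 mV, so your individual potentials will be roughly 10 mV too oxidizing. To mislead you, however, that offset must survive into the quantity you report, as it does with absolute potentials or comparisons between constructs.

You are subtracting two readings from the same construct. The midpoint cancels exactly, leaving both the mean change and its scatter untouched. Keep the script, take the standard deviation of the pilot differences, and run your ordinary paired power calculation.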